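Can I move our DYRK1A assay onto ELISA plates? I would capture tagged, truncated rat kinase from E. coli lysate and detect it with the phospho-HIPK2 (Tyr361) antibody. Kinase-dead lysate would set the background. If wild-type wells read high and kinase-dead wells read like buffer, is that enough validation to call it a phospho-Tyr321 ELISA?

No, that would validate it as a readout of tyrosine autophosphorylation. A dead kinase puts phosphate on none of its sites, so its wells stay low regardless of which phosphotyrosine your antibody recognises.

The distinction matters with this reagent. On immunoblots of truncated rat DYRK1A made in bacteria at 37 °C, PA5-13045 at 1:500 still detects the Y321F mutant, which cannot be phosphorylated at 321. That knowledge comes from blots, so test your plate format directly before assuming it is any more selective.

Make wild type, kinase-dead and Y321F in your own strain. Blot equal amounts alongside one another, and put the same three on the plate with equal amounts of captured kinase. If Y321F reads above the dead control, treat the antibody as not site-specific. If it drops to background, you have support for specificity only provided Y321F still autophosphorylates somewhere else, because you may simply have weakened the enzyme. Don't use Y321F wells as a blank to subtract, either, since the substitution might redirect phosphorylation.

Go ahead and build it, and call it a tyrosine autophosphorylation ELISA.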